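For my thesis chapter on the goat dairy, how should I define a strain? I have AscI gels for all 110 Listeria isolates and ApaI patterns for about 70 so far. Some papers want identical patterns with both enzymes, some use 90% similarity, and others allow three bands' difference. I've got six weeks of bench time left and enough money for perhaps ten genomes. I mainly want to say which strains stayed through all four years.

Define a strain operationally as a pulsotype with indistinguishable AscI patterns and the same ApaI result, and call those within three bands closely related. Percentage cutoffs shift with analysis settings, and the three-band rule was meant for short outbreaks.

1. Group all 110 by AscI, then finish ApaI, starting with groups spanning several years. Some L. innocua clones give no ApaI pattern, so requiring one could erase a resident. If only ApaI fails again on a fresh plug beside a working ApaI control, keep the isolate as "ApaI non-typeable", distinct from "not tested".
2. Rerun the key matches side by side.
3. Spend the genomes on early and late isolates from your main persistent candidates, including a close variant and any matched on AscI alone. Send them soon to allow for turnaround. For L. monocytogenes, about seven or fewer cgMLST differences supports one strain.

State your persistence rule explicitly, such as recovery in each of the four years, and show whether merging close variants or using AscI alone changes the conclusion. Acknowledge that repeated reintroduction can look like persistence.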